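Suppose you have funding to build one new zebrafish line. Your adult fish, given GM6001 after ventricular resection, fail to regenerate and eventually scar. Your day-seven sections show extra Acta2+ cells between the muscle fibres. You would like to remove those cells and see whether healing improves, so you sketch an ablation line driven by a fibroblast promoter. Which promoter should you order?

Order nothing until you know whose Acta2 that is. Under this inhibitor, the extra cells lack a col1a2 fibroblast reporter, so your line could miss them entirely. Calling them "myofibroblast-like" would hide the same assumption. The fibroblasts do activate after resection, but they induce postnb and fn1a/b without measurably raising acta2.

So stain fibroblast reporter hearts, skip the vessels, and divide double-positive cells by all Acta2+ cells. Expect almost none. Because the evidence rests on one reporter, try a second marker too. If both agree, identify those cells before choosing your promoter.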